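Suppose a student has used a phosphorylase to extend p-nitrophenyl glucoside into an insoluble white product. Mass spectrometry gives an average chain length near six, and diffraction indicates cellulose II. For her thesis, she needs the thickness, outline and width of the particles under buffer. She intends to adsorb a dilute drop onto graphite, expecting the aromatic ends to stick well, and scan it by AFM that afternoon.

The aromatic label makes graphite tempting, yet there this material gives soft, rounded, poorly tracked features. Hydrophilic mica shows rigid sheets. Heights are near 4 nm on either, so thickness would not warn her.

She should spread 60 µL at about 4 mg/mL on 1 cm² of fresh mica, air-dry for 16 hours, rinse with water and rehydrate in 50 mM sodium acetate, pH 5.0. Dilute, never-dried adsorption remains untested. Gentle tapping over isolated sheets then gives dimensions for mica-bound, dried and rehydrated particles. The evidence is largely qualitative, and she can check it by trying both supports.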